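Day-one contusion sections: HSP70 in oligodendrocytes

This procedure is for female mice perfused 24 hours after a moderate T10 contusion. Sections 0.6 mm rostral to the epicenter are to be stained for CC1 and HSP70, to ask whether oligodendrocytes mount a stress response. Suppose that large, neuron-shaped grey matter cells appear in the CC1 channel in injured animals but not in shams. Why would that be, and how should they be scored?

Neurons near the lesion do give a CC1 signal at this stage, and the reason is unknown. CC1 might bind injured neurons, or the anti-mouse secondary might detect the animal's own IgG, leaked into the cord and perhaps into damaged cells. Neither idea has been tested.

1. Score white matter separately, with an injured no-primary control. It has almost no neuronal cell bodies, so CC1 remains usable.
2. Co-stain injured and sham sections with CC1 and non-mouse anti-NeuN. Also recognise neurons by their size and pale nuclei, because injury can dim NeuN.
3. Leave only CC1 off adjacent sections, matching secondaries and exposure. This shows whether signal occurs without CC1.
4. If neurons stain, require SOX10 too, using a non-mouse antibody. On either explanation, this should exclude them.
5. If step 3 shows signal, claim only lineage identity, because SOX10 includes precursors. Exclude autofluorescence, try mouse IgG blocking and restain.
6. Since neuronal HSP70 could otherwise be credited to oligodendrocytes, enter unconfirmed cells in injured grey matter as unresolved and possibly neuronal.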